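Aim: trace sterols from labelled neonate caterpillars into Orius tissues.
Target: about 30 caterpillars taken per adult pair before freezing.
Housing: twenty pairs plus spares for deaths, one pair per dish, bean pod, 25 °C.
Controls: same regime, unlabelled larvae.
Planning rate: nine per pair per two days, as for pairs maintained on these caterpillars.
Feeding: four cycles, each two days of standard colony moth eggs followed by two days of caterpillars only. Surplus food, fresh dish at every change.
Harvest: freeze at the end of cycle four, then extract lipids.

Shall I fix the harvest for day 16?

Four caterpillar periods at nine per pair give 36 larvae, against a target of 30. The margin is six larvae, or 17%, so the schedule works only if pairs average at least 7.5 per period. At the planning rate, a pair takes one caterpillar about every five hours, and losing just eight hours of feeding in each 48-hour window uses up the whole allowance.

The rate of nine, however, belongs to pairs maintained on caterpillars. These pairs will enter every window after two days of surplus moth eggs, which are rich, immobile and familiar. They are likely to arrive well fed, with reserves that reduce the incentive to attack wriggling prey. Hunger plausibly returns over hours to a day, which is comparable to or longer than the eight hours available, and the lag could recur at all four switches. Half a day lost each time gives 27 larvae, and a full day gives 18. These figures are illustrative, but they show that a modest carryover is enough to miss the target.

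Other limits look less important. Surplus prey prevents depletion, and fresh dishes stop leftover eggs from competing with caterpillars, although they cannot remove eggs already eaten. Spares cover deaths without raising intake per survivor. The unlabelled controls share the regime and so provide a fair analytical background, but they would share any feeding shortfall too. Since egg sterols already dilute the label, reduced caterpillar intake would weaken the signal further, and freezing makes that irreversible.

Day 16 should therefore be treated as the earliest harvest, with the date set by consumption. Offer known numbers of larvae and count the fed-upon carcasses at each existing dish change. If the cumulative take is about 30 per pair after cycle four, freeze then. If it falls short, continue labelled and control pairs together through further complete cycles until it is reached, freezing directly after a caterpillar period on day 20, day 24 or later.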